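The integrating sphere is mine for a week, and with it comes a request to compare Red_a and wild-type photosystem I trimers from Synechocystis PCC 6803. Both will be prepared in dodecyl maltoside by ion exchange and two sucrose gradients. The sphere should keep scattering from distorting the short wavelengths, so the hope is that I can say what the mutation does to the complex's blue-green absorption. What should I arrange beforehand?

A carotenoid absorbs light whether it sits inside the protein or clings loosely to the detergent-solubilized particle. My sphere deals with scattering, but it will faithfully record both kinds. These two preparations can still hold unequal amounts of the loose kind after two gradients, and a surplus in the wild type gives a dip at 350–520 nm that I could wrongly blame on the mutation.

So I need an ultracentrifuge booking as well. One further gradient largely removes that signal and leaves the red chlorophyll difference nearly intact. After an initial scan, I'll mix each stock with an equal volume of 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside. Both go onto 10–30% sucrose in that buffer for 12 hours at 242,832 × g, and I'll measure the recovered trimers exactly as before.

For subtraction, I'll set the 550–750 nm areas in the ratio 96 for Red_a to 95 for wild type. The initial scans stay on file in case the loose pool truly differs between strains. My blue-green assignments will use only features that remain after the third gradient.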